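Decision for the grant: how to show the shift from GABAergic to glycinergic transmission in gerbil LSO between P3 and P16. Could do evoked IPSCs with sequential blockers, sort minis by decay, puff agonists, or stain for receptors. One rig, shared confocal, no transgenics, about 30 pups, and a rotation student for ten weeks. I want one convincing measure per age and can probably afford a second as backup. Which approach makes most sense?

Use MNTB-evoked IPSCs with sequential blockers, and report the glycinergic fraction of conductance. This measures transmission directly and is learnable in ten weeks.

I'd use seven pups each at P3, P7, P11 and P16, recording two or three cells per pup from the same LSO limb. With glutamate receptors blocked and a CsCl internal containing QX-314, apply 5 µM gabazine and then add 0.5 µM strychnine, alternating the order between slices. The two components may reverse at different voltages, skewing current ratios. This may not hold in LSO, so check each cell's current-voltage relation before and after the first blocker, subtract, and compare the components' slopes. If the reversals coincide, the charge fraction at one voltage will do. Analyse by animal.

For backup, stain spare fixed slices for glycine receptor α1 and GABA-A β2/3, which costs no rig time or extra pups.

Sorting minis by decay is risky because glycinergic currents themselves speed up with age, and puffs also activate extrasynaptic receptors. Minis would be the better backup only if the grant hinges on corelease from single vesicles.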